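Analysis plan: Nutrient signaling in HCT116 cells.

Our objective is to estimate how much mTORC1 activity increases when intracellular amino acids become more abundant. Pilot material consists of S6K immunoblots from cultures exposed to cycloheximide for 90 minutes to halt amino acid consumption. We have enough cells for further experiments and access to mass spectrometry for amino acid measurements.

The primary estimate will come from adding amino acids directly. The pilot cannot supply it, because cycloheximide also prevents renewal of NPRL2, which restrains mTORC1 as part of GATOR1. With a half-life near 15 minutes, about a fifth would be gone within five minutes. That rate rests on overexpressed, tagged protein in one cell line, and the resulting bias is unknown.

The primary experiment will proceed as follows:

1. We will remove amino acids for 50 minutes in medium containing dialyzed serum.
2. We will return all amino acids, including glutamine, to normal medium concentrations using a warm, pH-neutral mixture. Serum and glucose will stay constant, and no translation inhibitor will be present.
3. After 10 minutes, we will lyse these cells alongside mock-treated starved cells and compare phospho-T389/total S6K.

A secondary experiment will establish what can be said about cycloheximide:

1. We will collect drug and vehicle samples at 0, 5, 10, 15 and 30 minutes.
2. Each will be assayed for NPRL2, S6K phosphorylation and intracellular amino acids. We will verify the NPRL2 antibody against depleted cells, or tag the endogenous gene if detection fails. NPRL3 is stable and cannot stand in for it.
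3. We will regress the natural logarithm of loading-normalized NPRL2 on time and calculate the half-life as −0.693/slope.
4. We will seek a period in which amino acids and phosphorylation have increased but NPRL2 has not fallen. Without one, we will report only a response to translation inhibition. With one, we will still acknowledge that other unstable inhibitors, such as REDD1, may contribute.

We will not rely on additional drugs to separate the explanations. Rapamycin suppresses the signal in both cases, and other translation blockers also halt protein renewal. Proteasome inhibition preserves NPRL2 but moves it into the nucleus and reduces amino acid recycling.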